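I could easily mistake a dark reporter cell for proof that a brain extract has no α-synuclein seeds. But extracts from mouse brains full of aggregates can leave these cells blank. Possibly the seeded clumps grow too slowly to keep up with cell division.

My other reading concerns phosphate transporters, tested by restoring growth to yeast that cannot import phosphate. Weak ones can appear dead, probably because some uptake isn't enough to feed a whole cell. Each assay wants the activity plus something else, and cannot say which was missing.

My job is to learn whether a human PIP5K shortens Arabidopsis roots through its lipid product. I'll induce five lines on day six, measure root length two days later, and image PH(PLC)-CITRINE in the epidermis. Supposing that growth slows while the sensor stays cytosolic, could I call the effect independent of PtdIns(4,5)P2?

I couldn't. The lipid is my seed or my phosphate uptake, and winning the sensor over to the membrane is my something else. I would be excluding a cause that might be abundant. In these very roots the sensor can sit still while the kinase raises PtdIns(4,5)P2 enormously, and the explanation is unsettled.

I'll therefore classify all five lines by ³²P labelling and thin-layer chromatography, with induced, mock and parental samples in triplicate. A rise in PtdInsP2 and in its ratio to PtdInsP, beyond the parent's, will count as accumulation. PH(FAPP1) leaving the membrane would add support by showing PtdIns4P consumption. Since that loss could also affect growth, I'll report both lipids.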